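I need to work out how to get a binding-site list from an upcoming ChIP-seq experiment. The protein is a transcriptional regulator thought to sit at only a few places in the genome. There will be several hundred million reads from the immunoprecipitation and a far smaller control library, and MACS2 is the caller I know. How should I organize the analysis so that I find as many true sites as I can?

I can't assume that all the reads give the best list. For NLRC5 in mouse T cells, MACS2 2.0.10 defaults find roughly half as many peaks at great depth as in subsets, so I must check my own case.

I'll call the whole library and five random 30-million-read subsets with identical control and settings, then compare positions. Recurring subset peaks missing from the whole call get tested by biological replicate or ChIP-qPCR against a knockout. If they're real, my list comes from the subsets. Otherwise I keep all the reads.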